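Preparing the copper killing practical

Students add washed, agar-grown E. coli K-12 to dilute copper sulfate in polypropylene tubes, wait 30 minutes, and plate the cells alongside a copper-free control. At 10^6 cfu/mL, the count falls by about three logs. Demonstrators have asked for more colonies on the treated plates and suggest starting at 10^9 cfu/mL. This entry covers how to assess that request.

Binding calculations can overpredict protection on metallic copper, which may replenish its ions. These tubes hold a fixed dose, so the usual reasoning applies.

1. Compare cell number × binding capacity per cell with the total copper, because dense suspensions can deplete it.
2. If that fraction is appreciable, retain the original density and plate more volume, which adds colonies without weakening the kill.
3. Keep the agar pre-culture, because growth conditions affect susceptibility.
4. Test any new density beside the old one, since density findings are mixed between laboratories even on metal.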